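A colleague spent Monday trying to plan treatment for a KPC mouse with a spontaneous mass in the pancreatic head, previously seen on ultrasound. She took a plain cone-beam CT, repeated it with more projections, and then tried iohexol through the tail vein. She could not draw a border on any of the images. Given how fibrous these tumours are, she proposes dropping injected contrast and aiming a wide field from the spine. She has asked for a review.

A KPC tumour that admits little contrast within minutes can still accumulate plenty over a day. Fenestra LC, an iodinated lipid sold for liver imaging, behaves this way. It chiefly shows vessels at one hour, yet by 24 hours parts of the tumour can be about as bright as liver. Intravenous iohexol clears too quickly to test this possibility, and extra projections cannot separate tissues that attenuate alike.

Before widening the field, she should try the following.

1. Give Fenestra LC by tail vein the day before imaging, beginning with the supplier's dose. Try it in a few mice with known tumours, as the evidence is slight and offers no detection rate.
2. At about 24 hours, acquire 1440 projections at 60 kV and 0.8 mA, allowing for roughly 6 cGy.
3. Check that liver and spleen are bright, and take kidney as the benchmark for low uptake.
4. Find the blotchy mass, using its form and location to tell it from liver and spleen. Enclose the dark patches too, since thresholding would leave tumour out. Bright tissue could also include diseased pancreas.
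5. Inspect residual contrast before injecting for later fractions. A single dose can serve for at least six days, with the border eventually brightest.
6. Match the position to ultrasound or dissection, and confirm uptake by imaging the removed tumour next to liver, spleen and kidney.
7. Test the aim in a validation animal by staining for γH2A.X one hour after 4 Gy. Expect positive tumour, negative spared kidney and often some positive duodenum.

If she needs a cheaper answer the same day, 250 µl of intraperitoneal iohexol will outline the ultrasound-identified mass at about eight minutes. It washes out within 30 to 60 minutes and must be repeated each session. Oral iohexol adds nothing.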